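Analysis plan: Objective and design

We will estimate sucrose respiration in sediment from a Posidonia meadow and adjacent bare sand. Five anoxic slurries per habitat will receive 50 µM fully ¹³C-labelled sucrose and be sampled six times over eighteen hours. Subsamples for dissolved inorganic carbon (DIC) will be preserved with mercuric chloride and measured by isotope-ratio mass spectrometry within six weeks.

Vial eligibility will be decided before any rates are fitted. Preservation cannot be assumed, since cells that withstand even heavy mercury dosing can respire residual label, and killed controls would not expose this.

At every sampling, including zero, a 2 ml companion aliquot will be frozen immediately at −20 °C without preservative. GC-MS with salinity-matched standards will give its labelled sucrose, Sₜ, and its native sucrose.

Excess ¹³C will equal DIC times the ¹³C atom fraction above background. Vials whose excess surpasses 12 × (S₀ − Sₜ) by more than the combined measurement error will be excluded and tabulated by habitat and time. Lower values will be kept, because biomass and fermentation products also receive carbon. Small storage artefacts may consequently remain.

Eligible values will be regressed on time for each bottle, with corrections for withdrawals, headspace CO₂ and dilution. Slopes will be divided by the labelled proportion of sucrose.

As the likelihood of failure is unknown, we will first label fixed water from live slurries and analyse it immediately and after six weeks. Any increase will prompt better fixation or earlier analysis.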